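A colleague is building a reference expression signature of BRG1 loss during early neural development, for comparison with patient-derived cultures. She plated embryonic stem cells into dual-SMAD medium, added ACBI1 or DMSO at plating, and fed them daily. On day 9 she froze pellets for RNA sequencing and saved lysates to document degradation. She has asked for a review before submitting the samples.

Hold the submission. These cells met the induction signal with BRG1 still present, so their signature could omit the dorsal and neural crest programs that follow earlier loss. Such programs in patient cultures might then be wrongly judged unrelated to BRG1. A blank lane on day 9 cannot show what was present when differentiation began.

Repeat with 0.5 µM ACBI1 introduced a full day before induction and maintained throughout, alongside matched DMSO. Document depletion on day 0. Stain for OCT4 and NANOG at the same time to address any worry about disturbing pluripotency.

The window has not been established across lines, so include two sets of companion wells. One should enter treatment on day 0, 1, 2 or 3 and stay treated. The other should enter on day −1 and leave on those days, with BRG1 recovery checked. Use PAX3 and MSX1 qPCR and joint NGFR, SOX2 and PAX6 gating to choose what to sequence.

Keep the existing pellets as a late-start comparison. Before calling the signature BRG1-specific, check it by SMARCA4 knockdown, because ACBI1 also degrades SMARCA2 and PBRM1.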